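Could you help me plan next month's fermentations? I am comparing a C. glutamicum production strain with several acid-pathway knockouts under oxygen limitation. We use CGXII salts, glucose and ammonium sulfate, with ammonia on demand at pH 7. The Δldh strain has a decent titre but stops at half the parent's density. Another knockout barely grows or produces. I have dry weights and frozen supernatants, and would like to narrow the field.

Keep Δldh until you have tried it with urea. Cutting strains on growth could remove your best producer, because its deficit can largely vanish with that one addition.

1. Shortlist by titre divided by dry biomass at one shared time, checking absolute titre too. The knockout that barely produces can go.
2. Run replicates of parent and Δldh with and without 5 g/L filter-sterilised urea, retaining the ammonium sulfate. Match stirring, airflow and volume, and connect acid in case pH climbs early.
3. Log ammonia delivery, and assay residual ammonium, organic acids and amino acids. Less acid means less dosed nitrogen, but test urea even if ammonium is plentiful, since its CO2 might also help.
4. Look for growth and glucose uptake near the parent's, with the product advantage retained. Succinate and acetate may exceed the parent's.
5. Compare both strains in fed-batch in the improved medium, choosing on titre, yield and volumetric productivity. Expect a narrower lead than the per-biomass ranking suggests.

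The evidence is thin and the mechanism unsettled, so let step 2 decide for your background.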